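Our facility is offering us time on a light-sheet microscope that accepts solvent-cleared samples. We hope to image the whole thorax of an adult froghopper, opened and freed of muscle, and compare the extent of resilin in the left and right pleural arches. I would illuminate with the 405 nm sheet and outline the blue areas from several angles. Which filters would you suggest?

Choose filters for a stain as well. Chitinous cuticle in these arches emits blue under 405 nm excitation, so your outlines could include it from every angle.

Before clearing, immerse the thorax overnight in PBS with 1% Triton X-100 and 0.01 mg/ml Acridine Orange. Start from the confocal settings: 488 nm with a 520–580 nm filter for resilin, and 405 nm with 410–465 nm for cuticle. As your instrument differs, check that the dye clearly outshines an unstained thorax, then compare left and right in the dye channel.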